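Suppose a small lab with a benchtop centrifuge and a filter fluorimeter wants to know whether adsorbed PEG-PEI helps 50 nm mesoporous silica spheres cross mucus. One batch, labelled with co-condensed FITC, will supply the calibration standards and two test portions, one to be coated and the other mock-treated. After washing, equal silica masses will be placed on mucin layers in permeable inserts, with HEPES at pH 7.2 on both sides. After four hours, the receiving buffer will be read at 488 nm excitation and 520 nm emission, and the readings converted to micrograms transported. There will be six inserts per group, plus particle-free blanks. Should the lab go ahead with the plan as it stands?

The measurement is fluorescence below the insert, so I need to know whether that fluorescence still belongs to particles. Using one batch equalises the starting label, mock treatment matches the handling, and the blanks cover fluorescence shed by mucin. Washing may lose some 50 nm spheres in a benchtop centrifuge, but matching masses afterwards deals with that.

Co-condensation binds the dye covalently, so simple desorption should be minor after washing. It cannot hold the dye once the silica itself dissolves, though. Mesoporous spheres have thin walls and a very large surface area, and in dilute, neutral buffer they can degrade appreciably within hours. Amorphous silica dissolves to roughly 0.1 mg per mL, and the receiving buffer starts with none. Released dye-bearing fragments would cross mucin far more readily than intact spheres. If, for illustration, 1% of particles crossed while 5% of the label escaped, most of the signal could be fragments.

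Would that cancel between groups? I cannot expect it to, because amines can accelerate silica hydrolysis while a polymer layer can shield the surface. The coating could change apparent transport in either direction without changing particle movement. Six inserts would only make that bias more precise, and particle-free blanks would miss it.

For particles that do arrive, the conversion to mass also assumes equal brightness. HEPES fixes the bulk pH, but PEI changes the local charge and pH around fluorescein, so uncoated standards may misread coated spheres.

I would not run the plan unchanged, because there is a substantial risk of reporting altered dye release as altered mucus penetration. The lab should read each receiving sample before and after passage through a low-cutoff centrifugal ultrafilter that passes free dye, which its centrifuge can handle, and count only the removable signal as particles. That signal should be converted to mass using coated or mock-treated standards, as appropriate, aged for the same four hours and processed identically.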